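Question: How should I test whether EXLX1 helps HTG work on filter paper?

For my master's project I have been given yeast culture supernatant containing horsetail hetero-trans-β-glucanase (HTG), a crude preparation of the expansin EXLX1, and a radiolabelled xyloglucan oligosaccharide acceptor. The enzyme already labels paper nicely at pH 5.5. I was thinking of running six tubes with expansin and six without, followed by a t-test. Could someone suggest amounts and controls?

Best answer: The most valuable change is to make that comparison at several pH values. HTG works fastest at 5.5, but that is also where help from EXLX1 can be undetectable. The benefit tends to be largest around 4.5 and intermediate at 6–6.8, so your twelve tubes could give a tidy but misleading negative.

1. Use pH 4.5, 5.5, 6.0 and 6.8, each with and without expansin, in triplicate or more. Check scaled-up mock mixtures with an electrode, since storage buffers alter pH.
2. Include plain paper and paper pretreated with 6 M NaOH, which is a much better HTG substrate.
3. Run a pilot time course out to 24 hours. Pick an enzyme amount and duration that give linear incorporation at all four values.
4. Wet 20 mg of paper with 20 µL containing 0.4 µg expansin, or with matched buffer. Add 10 µL containing HTG, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA). Incubate at 22°C.
5. Stop with formic acid. Strip noncovalently bound label in 6 M NaOH for 12 hours at 20°C, then one hour at 100°C. Wear face protection and use alkali-resistant vessels. Rinse overnight in running water, dry and count.
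6. Subtract inactivated-enzyme blanks. For each pH, give the rate with expansin divided by the rate without, and also their difference, because small denominators exaggerate ratios.

Next, run controls at a pH that responds. The effect should increase across 0, 0.4 and 0.8 µg expansin, and expansin without HTG should yield no product. Stimulation should persist in about 16.7 mg/mL BSA, which argues against expansin merely preventing enzyme adsorption. It should disappear if you swap paper for soluble xyloglucan or mixed-linkage glucan.

Don't shortcut this by using only 4.5. Support for the pattern is thin, covering one unpurified protein pair, and it does not establish cooperation in living walls.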